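When does "not found" mean "not there"? In bacteria with extreme GC content, assemblies that start from short reads can omit whole gene clusters despite ample data. Library bias or collapsed repeats may be responsible. Assembling long reads independently can bring the clusters back. The general point is that a method can lose particular sequences, and seeing them takes a different route.

**Exercise**

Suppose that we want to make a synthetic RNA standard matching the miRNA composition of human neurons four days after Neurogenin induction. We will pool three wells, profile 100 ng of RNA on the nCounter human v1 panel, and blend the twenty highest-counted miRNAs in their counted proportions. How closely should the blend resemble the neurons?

**Solution**

The recipe treats one method's inventory as complete. Whatever that method recovers poorly gets left out, and the remaining ingredients expand to fill its place.

The panel here matches the short-read assembly, the recipe matches the gene list, and an undetected miRNA matches a lost cluster. The resemblance is one of pattern only. It is a separate, sparsely documented fact that v1 can miss miR-124 while qRT-PCR indicates that it dominates induced neurons. The cause is unknown. The blend may therefore lack its chief ingredient, and if that ingredient is 75% of the total, every other share will be about four times too high.

Unlike long reads, qPCR finds only what you ask for. List the miRNAs expected in neurons, including miR-124, and assay them in the same RNA with at least two anchors quantified well on both platforms. Use target counts = anchor counts × 2^(anchor Cq − target Cq). An anchor with 2,000 counts, crossing threshold five cycles after miR-124, implies 64,000 counts. Average the anchors' estimates, calibrating with synthetic RNAs since exact percentages matter here, and recompute all shares before choosing the twenty.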